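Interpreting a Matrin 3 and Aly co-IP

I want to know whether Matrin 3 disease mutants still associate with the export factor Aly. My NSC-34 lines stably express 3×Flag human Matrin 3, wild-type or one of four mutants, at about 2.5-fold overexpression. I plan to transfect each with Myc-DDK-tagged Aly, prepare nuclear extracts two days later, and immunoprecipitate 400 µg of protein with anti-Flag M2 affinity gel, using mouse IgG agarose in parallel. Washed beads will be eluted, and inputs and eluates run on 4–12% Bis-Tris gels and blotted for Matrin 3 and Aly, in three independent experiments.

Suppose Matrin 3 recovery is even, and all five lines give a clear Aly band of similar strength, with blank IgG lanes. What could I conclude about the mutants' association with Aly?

Let's follow one newly made Aly molecule. It carries a Myc-DDK tag, and DDK is another name for the Flag epitope, DYKDDDDK. For two days it works in the nucleus, perhaps meeting Matrin 3. Then we extract it and surround it with M2 antibody, which grabs its tag directly. It stays through the washes and elutes whether or not it ever had a partner.

We might worry that Aly simply sticks to antibody-coated beads, but the blank IgG lanes make that a minor concern. They cannot reveal capture through the tag, because control IgG doesn't recognise Flag. That capture should be efficient enough to swamp any true co-precipitation, so even a mutant that had lost all association would give a strong Aly band.

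We could therefore conclude nothing about the mutants' association with Aly, since similar bands probably reflect similar Aly expression. We can confirm this by transfecting Myc-DDK-Aly into parental NSC-34 cells, where M2 should still recover it. To compare the mutants, we should use Myc-only or HA-tagged Aly, or blot for endogenous Aly without transfection, keeping parental cells as the negative control. An RNase-treated arm would then show whether any association depends on RNA.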